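Dear colleague,

A hasty reader, seeing two T cell receptors give the same overnight signal, would call them equally sensitive. But the activation marker, CD69, climbs towards a ceiling, and the weaker receptor has had time to catch up. At four hours they can look quite different.

Normal blood results in a sick mouse are just as deceptive. After a toxic dose, markers of heart injury can rise and subside before illness appears, probably because leakage wanes and the blood is quickly cleared. Both readings come after the informative period has ended, which brings me to your experiment.

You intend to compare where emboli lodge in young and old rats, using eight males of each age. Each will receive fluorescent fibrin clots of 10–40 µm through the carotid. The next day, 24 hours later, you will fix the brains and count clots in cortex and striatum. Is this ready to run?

It asks tomorrow's tissue to report today's event, and any process that takes both groups to the same limit will hide their differences. Your age groups are the two receptors, except that they converge on zero, as fading markers do. That makes matters worse, since an empty brain could also mean a failed injection. You might find no effect of age, or blame your surgery.

Small fibrin clots can disappear from both vessels and parenchyma within a day in rats, despite lasting days in mice. This rests on a few animals, so pilot your preparation at both ages, immediately after injection and at 1, 3, 6 and 24 hours. Use the immediate samples to map lodging and confirm that the label survives processing.

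Include a small, known number of differently coloured polystyrene beads in each syringe, and exclude rats with few or none in the brain. With those changes, you can begin.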